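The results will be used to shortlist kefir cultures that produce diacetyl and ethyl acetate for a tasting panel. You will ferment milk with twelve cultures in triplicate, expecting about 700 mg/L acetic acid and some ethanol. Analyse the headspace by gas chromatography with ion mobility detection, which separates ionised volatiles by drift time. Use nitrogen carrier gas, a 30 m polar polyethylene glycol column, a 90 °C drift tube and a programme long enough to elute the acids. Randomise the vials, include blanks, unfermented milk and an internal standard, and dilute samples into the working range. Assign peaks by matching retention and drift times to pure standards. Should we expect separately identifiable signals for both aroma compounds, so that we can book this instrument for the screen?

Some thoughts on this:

Acetic acid at 700 mg/L is my first concern, because compounds entering an ion mobility detector together compete for a limited supply of reactant ions. An abundant neighbour can suppress a target or form mixed clusters with it before drift separation begins. On a nonpolar column, acetic acid, diacetyl and ethyl acetate elute close together. Polyethylene glycol, however, retains the acid strongly through hydrogen bonding. Retention indices are roughly 890 for ethyl acetate, 980 for diacetyl and 1450 for acetic acid. The targets should therefore arrive separately and well before the acid, which the long programme clears before the next injection.

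Ethanol is closer, at about 930, so it falls between them. A large peak could tail towards diacetyl, but gaps of forty to fifty index units are normally ample on a 30 m column. Ethanol also has a lower proton affinity than either target, and dilution into the working range reduces its tail. I would not expect it to hide them.

Milk can also contain 2-pentanone, which elutes near diacetyl and shares its nominal mass of 86. Drift time depends on shape and clustering as well as mass, though, and 2-pentanone readily forms a distinctive proton-bound dimer. Requiring both retention and drift times to match standards makes misassignment unlikely, while unfermented milk reveals the background.

That leaves whether both targets give usable ions at 90 °C. Both have proton affinities well above that of water and are stable at this temperature. Heat may shift the balance from dimers towards monomers, but the standards experience the same conditions. Both compounds are also volatile enough that the milligram-per-litre levels relevant to flavour should remain detectable after moderate dilution.

I am fairly confident that diacetyl and ethyl acetate will give separately identifiable signals on this column. Book the instrument and run the screen as planned.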